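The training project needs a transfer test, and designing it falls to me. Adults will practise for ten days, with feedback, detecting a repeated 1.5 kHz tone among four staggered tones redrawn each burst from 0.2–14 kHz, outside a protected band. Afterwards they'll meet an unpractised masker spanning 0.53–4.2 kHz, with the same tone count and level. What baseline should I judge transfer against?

My test changes more than familiarity, because it also concentrates the distractors near the target. A sparse, shifting background that is easy to ignore when spread out can become very hard to ignore when concentrated, probably because its elements get mistaken for the target.

So broad-range thresholds, even with a density correction, would set too low a baseline. Trainees could improve substantially on the new masker and still look worse than when they began, and I would report that nothing transferred.

Narrowing to about three octaves around the signal can by itself add roughly 20 dB, bringing masking to on-frequency levels despite the protected band. That is only a planning figure, so I can't simply subtract it. I'll measure quiet thresholds and briefly interleave both ranges before and after training, starting narrow tracks about 20 dB higher and raising their limits to match. An untrained group will take the same tests, to show what retesting alone does. Transfer will be the trainees' improvement within the narrow range, minus that group's improvement.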